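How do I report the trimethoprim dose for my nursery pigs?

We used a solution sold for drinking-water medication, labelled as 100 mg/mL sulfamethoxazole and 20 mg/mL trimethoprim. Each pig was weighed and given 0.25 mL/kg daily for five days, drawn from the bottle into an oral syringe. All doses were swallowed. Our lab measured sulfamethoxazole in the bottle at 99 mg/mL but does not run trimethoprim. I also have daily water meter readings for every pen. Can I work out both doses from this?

Best answer: Yes, use the labelled ratio.

That ratio becomes unreliable when a product is made into a concentrated stock in water and sent through a dosing pump and pipes. The less soluble ingredient can be lost along the way while its partner arrives near target, so each then needs its own assay at the drinker. Your pigs received the solution from the bottle by syringe, which leaves no stock tank or water line in which that loss could happen.

1. Compare your assay with the label. A result of 99 mg/mL is 99% of the stated strength, so it is reasonable to calculate from the labelled concentrations.

2. Multiply concentration by the volume given per kilogram. For sulfamethoxazole, 100 mg/mL × 0.25 mL/kg gives 25 mg/kg per day.

3. Apply the 5:1 ratio. Dividing 25 by 5 gives 5 mg/kg of trimethoprim per day. You can check this against the label, since 20 mg/mL × 0.25 mL/kg gives the same answer.

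4. Multiply by body weight if you need amounts per animal. A 12 kg pig received 3 mL daily, containing 300 mg of sulfamethoxazole and 60 mg of trimethoprim.

5. Add up the course. Every dose was swallowed, so the five-day totals are 125 mg/kg and 25 mg/kg, respectively.

6. State where the figures came from. You could write, "Pigs received 25 mg/kg sulfamethoxazole and 5 mg/kg trimethoprim daily for five days by oral syringe, calculated from the labelled concentrations and administered volumes."

Leave the meter readings out of the calculation, because the drinking water carried none of the dose. These figures describe what was administered, and a question about how much reached the blood would call for plasma samples. For your dose table, you already have everything you need.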